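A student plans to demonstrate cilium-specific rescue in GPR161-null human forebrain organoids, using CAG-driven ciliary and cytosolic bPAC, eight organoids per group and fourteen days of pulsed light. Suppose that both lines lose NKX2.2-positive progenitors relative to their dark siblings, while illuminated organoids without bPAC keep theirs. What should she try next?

Damage from the lamp is the obvious suspect, but the cultures without bPAC would clear it.

What remains is a comparison between two variants that are both supplied in excess. A surplus can let the less effective variant do the job, narrowing the gap between them. Thus mice that overproduce a weakened transcription factor can show a milder defect than mice with nearer-normal amounts.

Cytosolic bPAC may be the less effective variant here, with sustained production carrying cAMP past its usual boundaries, although this is untested. She might wrongly discard a sound control line as faulty, or abandon ciliary specificity altogether.

The outcome is in fact the expected one, because long-lasting cAMP suppresses this mutant's ventralisation from either cyclase, just as continuous 500 nM forskolin does. She should record the cytosolic arm as a dorsalising treatment at this dose and duration. Next she should lower light or expression in both lines, measure cAMP in each compartment, and compare the two dark-minus-light changes with a confidence interval. She can claim specificity only for a regime in which ciliary rescue demonstrably exceeds cytosolic rescue.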